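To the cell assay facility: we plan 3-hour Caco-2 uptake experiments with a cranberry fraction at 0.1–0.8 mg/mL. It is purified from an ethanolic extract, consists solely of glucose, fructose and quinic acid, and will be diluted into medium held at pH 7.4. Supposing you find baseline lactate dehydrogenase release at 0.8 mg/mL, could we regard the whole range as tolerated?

Thanks for the details. Clearing a range from its highest dose can mislead when a material comes out of solution. Plant flavonols can stop staphylococci growing at moderate doses but fail at higher ones, possibly through clumping. Crude ethanolic extracts can similarly appear gentle at high, precipitating doses while weaker ones damage membranes.

That route needs something poorly soluble or self-associating, and your fraction contains nothing of the kind. All three components are small molecules that dissolve freely at far higher concentrations, so exposure will follow the amount added. A baseline result would therefore support the whole range. We'll run 0.8 mg/mL for 3 hours with our standard vehicle and full-lysis controls.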